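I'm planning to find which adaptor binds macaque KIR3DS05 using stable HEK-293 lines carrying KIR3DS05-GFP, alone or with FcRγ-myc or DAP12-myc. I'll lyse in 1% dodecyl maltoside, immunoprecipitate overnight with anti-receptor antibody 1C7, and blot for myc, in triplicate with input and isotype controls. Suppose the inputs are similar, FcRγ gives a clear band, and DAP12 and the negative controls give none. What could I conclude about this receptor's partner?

I'll follow the adaptor from the membrane to the blot. It should assemble with the receptor through transmembrane contacts, then must survive extraction, overnight capture and washing. Similar myc inputs tell me both adaptors were made, solubilized and detectable, so DAP12 was not simply left in the pellet or run off the gel.

During extraction, a DAP12 complex could fall apart, leaving the adaptor in the supernatant. However, dodecyl maltoside is mild and generally preserves this kind of assembly, and the FcRγ complex survives identical handling. Losing a weak interaction is possible, but selectively losing all of a comparably stable one is unlikely.

Could FcRγ instead reach the beads without having bound the receptor in cells? It is a signaling subunit with no IgG-binding domain, and the clean isotype control argues against general sticking. Pairing after lysis is also unlikely to produce a clear, adaptor-selective band once the proteins are diluted into separate micelles.

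At capture, 1C7 might recover more receptor from the FcRγ line if that adaptor promotes maturation. With similar inputs and access to both internal and surface receptor, I doubt this would turn a clear band into nothing. Reprobing the precipitates for GFP would confirm comparable recovery.

I would conclude that KIR3DS05 associates with FcRγ, with no detectable DAP12 association under these conditions, making FcRγ its likely signaling partner. The precedent of human activating KIRs using DAP12 does not override that result, although use of FcRγ in macaque NK cells would still need to be shown there.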